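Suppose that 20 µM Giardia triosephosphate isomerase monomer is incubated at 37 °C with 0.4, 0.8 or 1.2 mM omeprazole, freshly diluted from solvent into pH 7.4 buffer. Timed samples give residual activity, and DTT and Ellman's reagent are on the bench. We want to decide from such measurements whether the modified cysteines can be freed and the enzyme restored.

1. Begin with the possible products. Acid-activated omeprazole forms disulfides that DTT cleaves. Our drug has seen no acid and can form a resistant adduct, probably a thioether at benzimidazole carbon 2. Recovery must therefore be treated as an unknown.

2. With drug in excess at concentration D, activity obeys dA/dt = −k₂DA. Hence A(t) = A₀exp(−kt), and the slope of k against D gives k₂.

3. Add DTT when activity has reached A₁. It quenches free drug and revives some fraction f of the inactive enzyme, so activity settles at A₂ = A₁ + f(A₀ − A₁). Rearranging gives f = (A₂ − A₁)/(A₀ − A₁).

4. A DTT-free sample meanwhile keeps falling below A₁. The reduced sample thus looks better even when f is zero, which is why reversal must be judged against A₁.

5. Determine f using 5 mM DTT at about 75%, 50% and 20% activity. Slowly accumulating damage should spare the early samples, whereas a stable adduct gives f near zero throughout.

6. Cleavage must also regenerate thiols, so count them before and after 15 minutes with DTT. Centrifuge to remove precipitate, desalt because DTT reacts with Ellman's reagent, and remeasure protein. Each thiol releases one chromophore, so in SDS with a 1 cm path, thiols per monomer = ΔA412/(13,600 × molar monomer concentration).

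7. Combine the readings. If both recover, a disulfide is likely. If only thiols recover, suspect structural damage. If neither does, as expected here, suspect a resistant adduct. Check folding by circular dichroism and dissociation by size exclusion, and locate the critical cysteine by mutation.

8. These measurements do not identify the bond, for which evidence remains thin. Reduce in denaturant to test for a buried disulfide, then search tandem mass spectra of reduced protein for benzimidazole-only and two-ring adducts. Simple methoxybenzimidazolyl substitution predicts +146.05 Da.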